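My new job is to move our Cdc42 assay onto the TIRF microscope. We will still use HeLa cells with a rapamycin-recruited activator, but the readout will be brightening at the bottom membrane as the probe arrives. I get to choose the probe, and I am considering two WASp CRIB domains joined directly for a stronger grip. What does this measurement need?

Above all, it needs a membrane that starts dim. In these cells, directly joined WASp domains are there before any rapamycin, and changing the optics won't alter that. TIRF would simply show me a footprint that is bright from the outset. One CRIB attached to dimericTomato partly avoids this head start, and its response, measured as cytosolic loss, is about twice a single domain's. I'll drop the joined pair, clone the dimericTomato fusion, and follow each footprint's background-subtracted brightness relative to its own baseline.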